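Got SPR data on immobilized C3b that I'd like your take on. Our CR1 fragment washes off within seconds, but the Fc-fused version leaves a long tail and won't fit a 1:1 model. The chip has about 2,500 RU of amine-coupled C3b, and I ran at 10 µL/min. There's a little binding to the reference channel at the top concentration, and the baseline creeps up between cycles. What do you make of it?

My best bet is avidity. The fast off-rate is normal for a small CR1 fragment, but the Fc fusion has two arms and can bridge neighboring C3b molecules, so I wouldn't expect a 1:1 fit.

There are three likely contributors, in this order:

- Bridging is favored by 2,500 RU of C3b. Make surfaces with roughly 200 and 600 RU, and expect the tail to shrink as density falls.
- Mass transport and rebinding can prolong dissociation at 10 µL/min. Run at 30 to 50 µL/min instead.
- Aggregates or sticky material could explain the reference binding and some of the tail. Use freshly SEC-purified monomer, include 0.05% Tween 20 with 150 mM NaCl, and drop the top concentration.

The quickest check uses your existing chip. Inject one middle concentration at 10, 30 and 75 µL/min with the same contact time. If the curves change shape, transport contributes. Then repeat with freshly purified monomer. If the tail and reference binding shrink, aggregates were involved, while a tail that survives both tests points to avidity.

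The baseline creep is probably fusion left over from previous cycles. Try 30 to 60 second pulses of 1 M NaCl, and repeat a fragment injection to confirm that the surface is still active, since C3b tolerates harsh regeneration poorly. If it won't clear, use single-cycle kinetics. Either way, subtract both the reference channel and buffer blanks.

For intrinsic affinity, I'd reverse the assay. Capture 100 to 200 RU of fusion on protein A or anti-Fc and flow monomeric C3b, starting with about 10 nM to 5 µM. Run the C3b through SEC too, because dimers will bring the tail back. Fit the fragment by steady-state analysis, and do the same for the reversed assay if its kinetics are too fast.

If you care about binding to opsonized surfaces, the avidity is useful information. Report it as apparent affinity at a stated C3b density.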